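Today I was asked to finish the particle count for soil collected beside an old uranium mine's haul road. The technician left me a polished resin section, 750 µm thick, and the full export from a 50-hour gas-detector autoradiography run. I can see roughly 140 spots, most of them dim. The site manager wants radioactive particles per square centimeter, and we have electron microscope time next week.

It is tempting to divide 140 by the area, but the thickness bothers me. Above roughly 100 µm, surface air pockets can register as dim hotspots without any radioactivity. Raising the brightness threshold would discard weak grains and could still admit dust.

Uranium should count evenly throughout the run, so I will make 25 two-hour bins for every spot and plot each bin's share. I must keep the opening hours, because that is when pockets reveal themselves, rising for about 4–10 hours before leveling off. Dust and electronic faults usually decline instead. Those timings rest on limited evidence, so a bubbly resin blank would be a useful check on our instrument.

For ambiguous plots, I will calculate χ² = Σ(n − m)²/m from raw bin counts n and their mean m, merging bins until m exceeds five. The degrees of freedom are the number of bins minus one.

Next week I will check rising spots for voids and map steady ones for uranium. The manager gets separate steady, probable artifact, and unresolved totals, with the thickness stated.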